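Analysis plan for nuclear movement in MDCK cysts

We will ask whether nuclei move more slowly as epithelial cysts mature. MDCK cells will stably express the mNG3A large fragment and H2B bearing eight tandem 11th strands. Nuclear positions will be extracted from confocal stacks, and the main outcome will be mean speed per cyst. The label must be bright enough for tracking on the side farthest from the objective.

Label selection will precede all tracking, because copy number is an unreliable guide to brightness. In HeLa cells, quadrupling the native mNG3A strand on H2B raises fluorescence by only about a third. We will therefore start from redesigned strands, which are known to give usable labels in MDCK cells.

Every repeat will lack the Asp-Met-Met tail at positions 14–16. The four candidates will combine one or two added C-terminal aspartates with either phenylalanine or tyrosine at position 12. Each will be tested as an eight-copy H2B fusion, with eight native strands as the control and matched large-fragment expression.

For each cell, we will divide background-subtracted green intensity by the background-subtracted intensity of a co-expressed reference fluorophore. A candidate's score will be its median ratio divided by the control's median ratio. Cells with the strongest expression will be inspected separately, and aggregation will disqualify a candidate whatever its score.

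All speed measurements will use the remaining candidate with the highest score above one.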